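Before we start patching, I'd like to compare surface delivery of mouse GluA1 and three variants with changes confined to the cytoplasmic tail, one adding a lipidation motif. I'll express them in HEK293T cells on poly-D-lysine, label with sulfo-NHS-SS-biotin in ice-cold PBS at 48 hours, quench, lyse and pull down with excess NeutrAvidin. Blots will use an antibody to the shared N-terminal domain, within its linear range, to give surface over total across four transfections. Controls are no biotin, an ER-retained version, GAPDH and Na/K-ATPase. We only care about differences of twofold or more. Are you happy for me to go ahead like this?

The pulldown band registers GluA1 that reacted with biotin, dissolved during lysis and was captured on beads. Dividing it by the input band gives a measure of surface fraction provided that labeling is confined to the cell exterior and that labeling, recovery and detection are comparable among constructs.

The reagent reacts with extracellular amines, which tail changes leave untouched, and the antibody recognizes a domain common to all four proteins. Excess NeutrAvidin and blots in the linear range prevent saturation from compressing differences. Cold labeling arrests trafficking, quenching prevents labeling after lysis, and poly-D-lysine limits cell loss. Entry of reagent into damaged cells would show up in the GAPDH and ER-retained controls, while the no-biotin sample reveals sticking to beads and Na/K-ATPase tracks labeling and capture between samples.

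Equal extraction is the one step without its own control. Added lipidation could move some receptor into membranes that resist mild detergent. However, GluA1 is already a palmitoylated integral membrane protein that dissolves in ordinary receptor lysis buffers, and HEK293T cells have no postsynaptic density to trap it. Input and pulldown also come from the same lysate, so a general loss of solubility cancels. A false twofold change would require selective loss of at least half of one variant's surface pool, which is too remote a risk here to justify a separate experiment.

The ratio describes surface abundance at 48 hours, reflecting both insertion and removal, so it does not isolate the rate of delivery. Abundance is nevertheless the relevant quantity ahead of patching, since the electrode samples whichever receptors are present. Normalizing to total accounts for ordinary variation in transfection, and four independent transfections are a reasonable basis for finding differences of twofold or more.

Yes, the biotinylation can go ahead as described.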